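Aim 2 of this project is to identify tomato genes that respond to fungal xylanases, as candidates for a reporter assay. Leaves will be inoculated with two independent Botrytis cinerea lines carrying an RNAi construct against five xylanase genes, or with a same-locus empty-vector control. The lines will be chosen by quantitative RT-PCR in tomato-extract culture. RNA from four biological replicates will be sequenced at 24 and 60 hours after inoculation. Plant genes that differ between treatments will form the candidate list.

Candidate selection will depend on first establishing xylanase knockdown in the leaves. In B. cinerea, silencing of five xylanase genes in tomato extract holds for only three in tomato leaves, while the other two rise above wild type. A plant gene apparently responding to xylanase loss could therefore be responding to an excess.

Before sequencing, we will run quantitative RT-PCR for all five targets on the leaf RNA from both times, alongside the culture samples. Primers will lie outside the RNAi fragments. References will be stable and fungus-specific, so that less fungal growth is not read as silencing. ΔCq will be the target's quantification cycle minus the reference mean, and ΔΔCq will be that value minus the control's for the same condition and time. Given efficiencies near 100%, we will report 2^(−ΔΔCq) for each gene without pooling.

If any target escapes, we will postpone selection, try another fragment or a deletion, and repeat all five measurements, since neither repair is assured. If all remain suppressed, we will assay enzyme activity where feasible and advance the plant genes on which both lines agree.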